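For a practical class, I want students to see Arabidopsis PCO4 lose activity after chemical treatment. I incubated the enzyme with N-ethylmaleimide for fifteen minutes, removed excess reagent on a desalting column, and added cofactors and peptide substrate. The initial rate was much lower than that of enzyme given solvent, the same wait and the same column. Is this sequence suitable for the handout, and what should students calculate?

Your sequence is suitable. Incubating PCO4 ahead of substrate can mislead when the additive is an unreactive substrate mimic, which may speed the enzyme up and hide inhibition. N-ethylmaleimide is a small covalent thiol reagent that does not resemble the substrate, and the incubation gives it time to react. Keep the fifteen minutes and the matched solvent control. Have students measure linear initial rates at equal protein concentrations, calculate percentage activity remaining as 100 × treated rate / control rate, and report the reagent concentration and exposure time.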